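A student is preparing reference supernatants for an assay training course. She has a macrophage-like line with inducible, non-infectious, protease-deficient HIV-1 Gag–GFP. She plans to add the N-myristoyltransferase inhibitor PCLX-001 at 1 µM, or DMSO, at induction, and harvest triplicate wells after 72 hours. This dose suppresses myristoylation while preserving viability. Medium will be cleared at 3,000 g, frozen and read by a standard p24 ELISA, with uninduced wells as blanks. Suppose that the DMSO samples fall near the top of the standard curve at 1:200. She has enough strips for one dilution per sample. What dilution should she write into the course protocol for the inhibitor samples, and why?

What does the textbook predict? Gag needs its myristate to bind membranes and bud efficiently. The inhibitor should therefore cut particle release, which suggests a much smaller dilution, perhaps 1:20.

Could Gag made before treatment spoil that? Hardly, since the drug goes in at induction. Could mass cell death? The preserved viability makes that unlikely. Could altered processing change the signal? No, because neither group has an active protease.

But does this assay count particles? It does not. A 3,000 g spin leaves soluble protein and small vesicles in the medium, and the ELISA reads any accessible capsid antigen. Unmyristoylated Gag is still made and should accumulate in the cytosol. Over 72 hours, some could leave in vesicles or from the few cells that die in any healthy culture. Uninduced blanks would not correct for that.

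Could so little escape rival the control? I think it could, for two reasons. Macrophage-like cells can hold budded particles in internal compartments, so the control medium may contain only a small share of their output. Also, uncleaved Gag forms a sturdy immature lattice that p24 assays tend to read poorly. Unassembled Gag may be detected more readily. The reading could therefore hold steady or rise even while true budding falls.

How sure is that? It is an inference, and a real fall remains possible. But 1:20 works only if the signal drops at least tenfold. Even 1:200 leaves almost no room for a rise. On a typical curve, 1:400 would cover about a doubling down to roughly a tenfold fall.

I would write 1:400 for the inhibitor samples, marked provisional until this first run confirms it. She should keep spare frozen aliquots and describe the result as total extracellular Gag antigen, which may not track particle release.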